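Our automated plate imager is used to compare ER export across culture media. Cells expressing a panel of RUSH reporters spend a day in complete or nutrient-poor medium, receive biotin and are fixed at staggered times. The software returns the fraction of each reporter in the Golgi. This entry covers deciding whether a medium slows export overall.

1. Count the whole panel as one assay, because slower biotin uptake or unhooking would delay every member.
2. Add wells expressing an aggregating FKBP cargo, released with 50 µM synthetic FKBP ligand in matching medium, because this bypasses biotin.
3. Film endogenously tagged ERGIC-53 on the live microscope and compare how fast new peripheral puncta brighten, because this requires no release.
4. Flag overall slowing only when all three assays show it, because prolonged starvation can leave RUSH delayed while the others look normal.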